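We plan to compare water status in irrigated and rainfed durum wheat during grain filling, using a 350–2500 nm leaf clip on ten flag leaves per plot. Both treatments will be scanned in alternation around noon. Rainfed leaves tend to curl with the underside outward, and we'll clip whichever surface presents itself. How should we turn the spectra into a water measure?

Time of day is the usual worry, but alternating treatments covers it. I'd look at your groups being viewed from different sides. When a score responds to something besides its target, the group with more of that extra ingredient gets undeserved credit. Neuroscientists meet this when a score used to find excitatory connections also rewards one cell predicting another's silence, so unconnected pairs rank highly.

Here the extra ingredient is the underside, which your rainfed plots will supply more often. It could flatter them and hide part of the drought effect.

A wheat flag leaf's lower face reflects more near-infrared and less near 1600 nm, so (R860 − R1600)/(R860 + R1600), where R is reflectance, calls it wetter. The strong water bands favour the upper face, so the cause is probably structure or composition. Uncurl the leaves, scan both faces, and test each index for face, treatment and their interaction. Then use one fixed face, or fit the PROSPECT leaf model for equivalent water thickness, which shows no detectable face bias.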